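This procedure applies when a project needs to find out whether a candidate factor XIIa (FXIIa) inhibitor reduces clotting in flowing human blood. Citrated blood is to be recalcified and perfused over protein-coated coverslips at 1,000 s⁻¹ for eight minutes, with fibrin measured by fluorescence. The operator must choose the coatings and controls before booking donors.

1. Coat paired 2 µL spots of collagen I (50 µg/mL), and overlay the downstream spot with 500 pM tissue factor (TF). Collagen alone barely clots, and the FXIIa blocker corn trypsin inhibitor (CTI) removes more fibrin, in absolute terms, where TF is present.
2. Verify this locally, because results vary between labs. Run duplicates from about three donors, collected with and without 40 µg/mL CTI. Look for a larger drop on TF, beyond the duplicate variation.
3. For each test donor, include untreated blood, CTI, 1 µM inactivated factor VIIa, and both blockers. These show the contributions of FXIIa and TF.
4. Add the candidate and CTI at collection, since unequal timing makes the comparison unfair.
5. Record baselines and absolute reductions, because percentages exaggerate changes near background.
6. Do not label inhibition on TF as off-target without other evidence, since FXIIa contributes there too. Unless step 2 contradicts the pattern, adopt collagen/TF as a primary test surface.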